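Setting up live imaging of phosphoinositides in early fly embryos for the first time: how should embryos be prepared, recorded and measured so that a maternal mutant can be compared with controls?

I'd image a maternally expressed lipid probe on a spinning disk and compare membrane to cytoplasm ratios at matched stages. Use PLCδ-PH for PI(4,5)P2 or the Grp1-based tGPH for PIP3, ideally with a red membrane marker to distinguish lipid changes from membrane folding.

1. Set up the mothers. Their genotype is what matters, so give mutant and control females the same probe insertion and copy number, and mate them to the same male stock. Use germline clones or maternal RNAi if homozygotes die.

2. Collect at 25°C. Give cages two days on yeasted apple juice plates, discard the first morning plate, then collect for 30 to 60 minutes.

3. Prepare the embryos. Dechorionate in 50% household bleach for about two minutes and rinse thoroughly. Align them on a heptane-glued No. 1.5 coverslip (posterior down for pole buds) and cover promptly with halocarbon oil. Leave them open to air or under a gas-permeable membrane, since hypoxia stalls development.

4. Record both genotypes in each session. Start with a 40x to 63x immersion objective, 10 to 15 planes 1 µm apart (20 µm deep for pole buds), and 100 to 200 ms exposures, taking a stack every 20 to 30 seconds. Keep settings and temperature fixed, and check that imaged controls gastrulate normally.

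5. Measure blind. Align movies to a landmark such as the start of cycle 14, subtract background measured in probe-free embryos, and calculate ratios at matched depths. During cellularization, also measure furrow length over time. Don't judge PIP3 by polar brightness, since strongly expressed Grp1 probe can persist there without Torso signaling. It may bind other lipids, so check with weaker expression. For pole buds, follow each bud's ratio through cycle 10, aligned with a histone marker, because a decrease can stay hidden until metaphase.

6. Treat each embryo as one observation. Aim for 10 to 15 per genotype over at least three days, and include day in the analysis. Record how many arrest, since keeping only healthy mutants hides the phenotype.

A point scanner works well for slower changes and often gives cleaner deep cross sections. If the mutant eggs are fragile, shorten the bleaching or dechorionate by hand on double-sided tape. Mounting both genotypes in adjacent rows on one coverslip removes much of the technical variation.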